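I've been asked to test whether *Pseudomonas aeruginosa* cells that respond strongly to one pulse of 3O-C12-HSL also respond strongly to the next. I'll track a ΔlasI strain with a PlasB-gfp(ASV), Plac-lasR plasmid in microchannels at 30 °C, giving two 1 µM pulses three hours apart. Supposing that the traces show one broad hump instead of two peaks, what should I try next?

The design needs the readout to empty between trials. Whenever a record fades more slowly than its inputs arrive, each measurement inherits the previous one. I'm counting on a degradation tag to do the emptying, but its speed depends on the host. Cells bright after pulse one could simply remain bright, and I'd report lasting individuality that was only leftover protein.

In this species GFP(ASV) can have a half-life of about six hours. Fluorescence may take five hours to rise and over twice that to reset. Other labs' experience is uneven, so I need my own figure. I'll move induced cells into buffer lacking nutrients and signal, fit an exponential plus background, and then follow a single pulse back to baseline in the channels to set the gap.

I won't delete chromosomal lasR in the hope of sharpening the peaks, because Plac-lasR alone can give no detectable activity, and I haven't demonstrated complementation. Nor will I guess at a better dose, as 1 µM may or may not saturate. I'll span 1 nM to at least 10 µM logarithmically, confirm the plateau, and resolve the midpoint before choosing the pulse strength.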